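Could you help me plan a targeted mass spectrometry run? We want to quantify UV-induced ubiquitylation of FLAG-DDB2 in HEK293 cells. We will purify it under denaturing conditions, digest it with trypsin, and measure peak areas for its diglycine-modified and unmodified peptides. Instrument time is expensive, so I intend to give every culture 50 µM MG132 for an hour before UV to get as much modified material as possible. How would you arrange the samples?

Prepare your main samples without MG132. That pretreatment strongly suppresses UV-induced DDB2 ubiquitylation in human cells, and a spectrometer cannot recover a modification that was never made. You could dismiss responsive sites as unresponsive. Switching to the p97 inhibitor NMS-873 brings the same problem.

1. Harvest mock-treated and irradiated cultures. A workable starting point is lysis in 1% SDS 15 minutes after 30 J/m² UV-C. Dilute the SDS and treat with 0.25 U/µL Benzonase before FLAG capture.
2. Experience with these inhibitors is mixed across labs, so if you still want MG132, try it on a small scale first. Split one culture between vehicle and drug, and irradiate half the dishes in each group.
3. Divide each diglycine peptide's area by that sample's DDB2 abundance, estimated from peptides that do not get modified. Scale the results to mock-treated vehicle.
4. Compare the UV-induced increases. Use MG132 in the full run only if the increase matches or exceeds that with vehicle. If it shrinks, spend your instrument time on drug-free samples.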